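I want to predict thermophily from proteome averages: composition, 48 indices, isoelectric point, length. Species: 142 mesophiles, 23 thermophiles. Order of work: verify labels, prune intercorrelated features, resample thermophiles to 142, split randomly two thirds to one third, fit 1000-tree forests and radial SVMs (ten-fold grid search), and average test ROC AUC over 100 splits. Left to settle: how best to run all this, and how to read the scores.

Let's ask what a random split relies on. It was designed for independent observations, so that the test rows are new to the model. Our 142 thermophile rows would be just 23 species, each copied about six times. For any test copy, the chance that all five of its twins also miss training is roughly one third to the fifth power, or under 1%.

So nearly every test thermophile has already been seen. Forests and radial SVMs can memorise those points, and the grid search will reward this because its folds share copies too. We could get an AUC near 1 from features unrelated to temperature. Averaging 100 splits repeats the leak, and synthetic interpolation before splitting would leak as well.

Species also share ancestry. If our thermophiles cluster in a few genera, or are mostly archaea, composition could identify the lineage instead of the trait. With only 23, a few clusters could matter considerably.

As ordered, then, the procedure will give near-perfect scores that we cannot interpret. We should split the original 165 species first, stratified by class, leaving about 15 thermophiles for training and eight for testing. Pruning, scaling and any resampling belong inside each training fold, although class weights are simpler than resampling. Three to five tuning folds suit those numbers better than ten, and the test set stays untouched. We then shuffle labels among the original species and rerun everything, expecting an average AUC near 0.5, and also hold out whole families to assess transfer to new lineages.

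Thermophily has a real compositional signature, so the corrected AUC may well remain high. We should read it against the shuffled distribution, remembering that the 100 splits reuse the same 23 thermophiles and are not 100 independent tests.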